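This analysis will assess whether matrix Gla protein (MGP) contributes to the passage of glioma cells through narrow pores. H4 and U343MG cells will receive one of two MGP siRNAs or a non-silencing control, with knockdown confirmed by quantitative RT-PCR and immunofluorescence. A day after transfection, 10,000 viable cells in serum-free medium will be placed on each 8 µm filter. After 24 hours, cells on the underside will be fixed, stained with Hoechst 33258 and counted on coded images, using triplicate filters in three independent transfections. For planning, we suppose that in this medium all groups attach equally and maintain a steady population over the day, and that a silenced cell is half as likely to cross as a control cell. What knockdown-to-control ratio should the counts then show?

The number of nuclei on the underside of a filter depends on how many cells were loaded, what fraction attached, how the population changed during the assay and how likely each cell was to cross. A lower count after knockdown could therefore reflect poorer attachment, slower division or more cell death. For any of these to distort the ratio, however, it would have to differ between groups. Here, every filter receives 10,000 viable cells, and we are taking attachment to be equal and the populations to be steady over the 24 hours. These terms cancel, leaving only the probability of crossing.

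If a control cell crosses with probability p, control filters should carry 10,000 × p cells, and filters of silenced cells should carry 10,000 × p/2. For illustration, 20% crossing in the control would give 2,000 cells against 1,000. Counting the same fraction of each filter changes the totals but preserves the ratio. The calculation treats the knockdown population as silenced throughout, which the immunofluorescence will allow us to check.

For each cell line, we will average the triplicate filters within a transfection and divide the mean for each siRNA by its matched non-silencing control. The three independent transfections are the replicates, and their ratios will be summarised as a geometric mean with a confidence interval. A similar reduction with both siRNAs, alongside confirmed loss of MGP, will support a contribution of MGP to passage through the pores. A reduction with only one, despite comparable knockdown, would suggest an off-target effect.

Under the planning assumptions, the counts should show a knockdown-to-control ratio of about 0.5, or 50% fewer cells on the underside, for each siRNA in both H4 and U343MG.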